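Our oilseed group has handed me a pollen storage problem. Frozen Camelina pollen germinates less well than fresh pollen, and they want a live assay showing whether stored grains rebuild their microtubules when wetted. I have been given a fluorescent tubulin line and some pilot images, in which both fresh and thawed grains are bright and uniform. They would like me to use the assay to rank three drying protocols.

A uniform image results whenever unbound fluorescence swamps the signal on filaments, whether or not filaments exist. Arabidopsis grains look this way with tagged tubulin, including pollen isoforms under their own promoters in matching mutants, although antibodies reveal arrays. Tagged EB1 fails there as well. Camelina is a close relative and even our fresh grains look blank, so I can't rank anything yet.

I'll immunostain fresh, hydrated wild-type pollen for β-tubulin. If arrays appear, I'll switch to the MAP4 microtubule-binding domain with N-terminal mCherry under LAT52, after resolving whether the source clone is mammalian or from Arabidopsis. That design labels Arabidopsis grains and tubes, but support is slim and success varies by lab, so Camelina needs its own validation.

An acceptable homozygous line must be moderately fluorescent, resemble the stained grains and tubes without surplus bundles, and lose its filaments in oryzalin. Its germination, tube growth and fertility must match wild type.

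I'll then film each batch from dry through wetting and compare the fraction of grains that assemble arrays with fresh controls.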